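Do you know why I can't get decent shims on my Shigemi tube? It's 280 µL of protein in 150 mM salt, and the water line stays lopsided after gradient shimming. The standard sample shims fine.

My best bet is a small bubble under the plunger, or gradient shimming being misled by the ends of the short sample. Your volume and salt are reasonable for a 5 mm Shigemi, and the standard shimming well largely clears the probe.

1. Check for a bubble first. Inspect the plunger face against a light, ideally just after ejecting, since bubbles grow as cold samples warm. Bring the sample to the measurement temperature, spin it down gently, and expel any air with a short, sharp push and twist of the plunger. Leave a little liquid above the face and secure the plunger with Parafilm.

2. Check the column length and position. Your 280 µL gives about 20 mm at most, and less if much has escaped around the plunger. Aim for 18 to 20 mm, and centre the liquid on the coil mark of the depth gauge, without exceeding the probe's maximum depth.

3. Keep the glass boundaries out of the shim calculation, because they distort the field map and produce bad high-order corrections. Reload good standard shims, tune, and run "topshim shigemi" on a Bruker, or narrow the mapping window on other systems. If the line is still lopsided, limit the fit to third or fourth order, then adjust Z2 and Z4 by hand, retouching Z1, since even-order errors cause asymmetry.

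4. Confirm that the tube and plunger are both matched to water or D2O. Versions for organic solvents look very similar.

The quickest check is a 1D gradient profile. A displaced profile means wrong depth, a narrow one means a short column, and a ragged edge suggests a bubble. Judge the final shims on DSS or a sharp buffer peak, because radiation damping distorts the water line.

If nothing helps, try buffer alone in the same tube to see whether the glass is at fault. Meanwhile, you can run about 180 µL undiluted in an ordinary 3 mm tube.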